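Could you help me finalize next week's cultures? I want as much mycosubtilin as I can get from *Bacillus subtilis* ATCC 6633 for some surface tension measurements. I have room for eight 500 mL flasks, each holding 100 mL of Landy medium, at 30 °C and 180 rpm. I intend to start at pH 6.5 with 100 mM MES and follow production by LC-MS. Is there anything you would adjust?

Yes, replace the MES with MOPS. Your present recipe would deliver something like a sixth of the mycosubtilin that the same concentration of MOPS gives. Although MES has a suitable pKa, the reagent inhibits production in this strain, and it does so even with pH kept constant. How much that varies between reagent lots is uncertain, but I would not stake your batch on it.

For your 800 mL, prepare one liter of Landy medium containing 20.9 g of MOPS free acid, which is 100 mM. Keep your starting pH of 6.5, because 7.0 is less productive. The pH will move by almost a unit, a little more than it would in MES, and that is no reason to switch back.

Have the LC-MS report mycosubtilin and surfactin individually, for example at 24, 48, 60 and 72 hours. Mycosubtilin lasts through stationary phase, but surfactin surges after roughly two days, and any carried over would affect your surface tension readings. Run all eight flasks in MOPS, and harvest once mycosubtilin levels off.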